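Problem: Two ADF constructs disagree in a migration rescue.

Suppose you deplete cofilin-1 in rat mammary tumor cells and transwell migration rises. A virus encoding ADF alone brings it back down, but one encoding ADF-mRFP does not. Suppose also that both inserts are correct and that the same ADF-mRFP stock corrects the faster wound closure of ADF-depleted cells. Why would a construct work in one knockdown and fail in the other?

Rescue of a protein's own knockdown shows only that a construct is enough for one job at one dose. ADF fused to a larger fluorescent protein can meet that test in these cells without replacing cofilin-1 in migration, even though untagged ADF replaces it.

The reason is unresolved. The tag may reduce activity or obstruct binding partners, or the untagged virus may just make more protein.

Run both viruses together in cofilin-depleted cells, with nondepleted, unrescued and cofilin-rescued cultures for comparison. Probe their lysates on a single membrane with an ADF antibody. If untagged ADF is more abundant, adjust the viral doses until protein levels match and repeat the assay before attributing anything to mRFP. Test other readouts individually, since neither form replaces cofilin in adhesion in the line where this behavior is known.

If the untagged rescue holds, conclude that ADF can substitute in transwell migration at the expressed level, which may exceed the native one. Use untagged ADF for the remaining work.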